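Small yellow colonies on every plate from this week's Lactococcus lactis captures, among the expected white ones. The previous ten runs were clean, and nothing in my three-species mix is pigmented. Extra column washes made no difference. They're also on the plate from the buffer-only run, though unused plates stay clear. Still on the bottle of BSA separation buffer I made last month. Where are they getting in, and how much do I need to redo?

The month-old BSA buffer is the likeliest source. Growth from the buffer-only run clears your cell mix, clean unused plates argue against the agar, and extra washes wouldn't help if the wash itself carries the contaminant. BSA buffer can support growth even in the fridge.

To confirm it, spread 100 µl straight from the bottle onto your usual agar with a fresh sterile spreader. Plate any diluent, beads and antibody separately, and run fresh buffer through a new column alongside. Incubate as usual, keeping the plates a couple of extra days for pigment to develop. Yellow colonies directly from the old buffer settle it. If that is clean, look to whichever other reagent grows, or to the columns, tubes, tips and spreaders if only the fresh blank does.

Stop using the bottle now, and replace any working stocks diluted with it. Make fresh buffer, pass it through a 0.22 µm filter and refrigerate it in single-use aliquots. Clean the magnet, stand and pipettes with 70% ethanol. You can restart straight away with a blank alongside, though I'd wait for a clean result before using precious samples.

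Redo this week's captures if they supply purity or recovery figures you intend to report, or material for sequencing or other downstream work. The white colony counts remain a rough guide where plates weren't crowded, and if you only needed isolates, restreak a well-separated white colony twice and confirm its identity. The ten earlier runs can stand because their plates were clean, and there's no reason to remake your strain stocks or change the capture protocol.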